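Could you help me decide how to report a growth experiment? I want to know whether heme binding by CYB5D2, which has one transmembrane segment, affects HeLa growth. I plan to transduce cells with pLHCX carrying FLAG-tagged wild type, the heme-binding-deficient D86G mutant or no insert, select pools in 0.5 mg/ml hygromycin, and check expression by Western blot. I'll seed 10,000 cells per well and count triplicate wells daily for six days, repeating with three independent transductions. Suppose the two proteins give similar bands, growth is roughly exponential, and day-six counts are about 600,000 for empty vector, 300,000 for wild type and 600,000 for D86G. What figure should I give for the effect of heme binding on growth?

In exponential growth, a modest difference in rate compounds into a large difference in cell number. The day-six ratio therefore depends on when you stopped counting, while the growth rate or doubling time describes the cells themselves.

Empty vector and D86G both expand 60-fold, which is about 5.9 doublings in six days, a doubling time of roughly 24 hours and a rate of 0.68 per day. Wild type expands 30-fold, which is about 4.9 doublings, a doubling time of roughly 29 hours and a rate of 0.57 per day.

With an overexpressed membrane protein, it is reasonable to wonder whether ER stress from misfolding, especially of the mutant, is affecting growth. That would be expected to slow the cells, yet D86G grows just like empty vector. For stress to explain the match, it would have to cancel some other growth advantage almost exactly. A general burden from extra membrane protein is also a poor explanation for the wild-type slowdown, because the mutant is present at a similar level and costs nothing. All three pools share the vector and selection, too. ER stress gives you no reason to change the interpretation.

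For the final numbers, fit log cell count against time for each pool using the daily counts. Average the technical wells, treat the three independent transductions as your replicates, and give the difference in slope between wild type and D86G with its confidence interval.

The figure to lead with is a roughly 17% lower net growth rate. You could write: "Wild-type CYB5D2 reduced HeLa growth rate by about 17% relative to the heme-binding-deficient D86G mutant and empty vector, lengthening doubling time from about 24 to 29 hours and giving 50% fewer cells at day six. D86G had no detectable effect, supporting a requirement for heme binding in this growth suppression."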